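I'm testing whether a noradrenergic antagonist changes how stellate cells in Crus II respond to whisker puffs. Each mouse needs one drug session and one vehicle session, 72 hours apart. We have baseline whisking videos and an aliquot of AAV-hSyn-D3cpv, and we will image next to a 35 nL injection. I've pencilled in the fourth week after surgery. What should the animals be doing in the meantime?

They should be imaged much sooner. These cells become bright by days 3–4 and may deteriorate around day 6, or day 12 with mannitol, so week four risks missing them entirely.

Give intraperitoneal mannitol (15%, 30 mL/kg) 15 minutes before the virus on day 0, and aim to finish by day 10. Without it, the cutoff is day 5.

Your latest start is the cutoff minus the total gap between sessions, or 10 − 3 = day 7. I would reserve days 5 and 8. Habituate the mice to handling, the rig and injections before surgery. After about three days of recovery, train head fixation and map cells in healthy animals.

Give half the mice the drug first, so that declining cell health cannot masquerade as a drug effect. Collect structural stacks at both sessions and on day 11, and flag recordings that shortly precede damage.

The supporting evidence is thin, so first follow pilot cells every two to three days from day 3. Finish two to three days before beading, swelling or loss begins.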